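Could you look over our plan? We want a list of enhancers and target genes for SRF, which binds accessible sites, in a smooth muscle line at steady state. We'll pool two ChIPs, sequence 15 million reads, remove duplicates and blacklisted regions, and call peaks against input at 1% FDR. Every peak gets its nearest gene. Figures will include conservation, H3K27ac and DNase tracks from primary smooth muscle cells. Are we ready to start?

Thanks for sending this. The usual fear would be pileups from PCR and troublesome repeats, but your duplicate and blacklist removal deals with those.

I would pause where you go directly from a significant call to a biological assignment. A false discovery rate is computed under assumptions about background, and a list can satisfy it while containing many entries that an independent measurement won't support.

For factors with SRF's preference, those entries tend to be the peaks in closed chromatin, which can be a quarter of the list or more. I can't tell you why they arise, but most don't confirm by qPCR. Your promoter peaks would be almost untouched, while something like a third of the distal ones could be suspect. You would probably overstate both the enhancers and the genes they control.

Please add one step before assigning genes: keep only peaks that overlap a DNase-sensitive region. The primary cell track intended for your figures should do, as it shares your line's lineage. Use the strongest 250 bp of each peak, insist on direct overlap, and file the rest separately, since a few real sites will be among them.

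Then compare the two sets. The rejected peaks should have distinctly fewer SRF motifs and less H3K27ac. In two new ChIPs, test about a dozen random sites from each set, plus a dozen open regions with no peak. Provided that only the retained set commonly shows twofold enrichment over two negative control regions, build your target list from it.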